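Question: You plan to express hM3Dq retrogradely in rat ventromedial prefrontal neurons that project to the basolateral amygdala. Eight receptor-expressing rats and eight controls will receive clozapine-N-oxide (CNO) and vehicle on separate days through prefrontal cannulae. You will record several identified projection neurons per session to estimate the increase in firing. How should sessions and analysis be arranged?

Model answer: Using a receptor to drive a projection raises the question of where it acts, since effects can differ between compartments. On this pathway's terminals, hM3Dq can inexplicably reduce evoked transmission by about a third in slices. Results vary among labs, so terminal dosing calls for a recording check.

These cannulae, however, supply the cell bodies, where excitation is established, and the outcome is their firing. The standard design applies.

Counterbalance drug order and leave several days between sessions. Express firing as change from each session's baseline, and average neurons within each rat and session. Then test the receptor-by-drug interaction, with eight replicates per group.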